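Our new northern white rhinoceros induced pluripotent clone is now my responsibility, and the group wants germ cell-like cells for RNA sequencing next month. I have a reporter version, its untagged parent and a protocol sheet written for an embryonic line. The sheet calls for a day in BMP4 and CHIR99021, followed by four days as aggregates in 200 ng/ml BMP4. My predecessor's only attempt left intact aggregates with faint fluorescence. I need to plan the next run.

The number I trust least is 200 ng/ml. After preinduction with BMP4 and a WNT agonist, some lines make fewer germ cells as aggregate BMP4 rises. Perhaps the first day supplies all the added BMP they need, though that is unproven. For this clone, zero could well win, so I can't use it as my negative control.

First, I'll plate on fibronectin with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632. I'll stop at 24 hours and leave out activin A, since prolonging this stage or adding activin can cost induction.

Next, I'll make 6,000-cell aggregates in Advanced RPMI 1640 with GlutaMAX, nonessential amino acids and 10% knockout serum replacement. All will get SCF at 100 ng/ml, EGF at 50 ng/ml, LIF at 10 ng/ml and IWR1 at 2.5 µM, plus Y-27632, forskolin and bpV(HOpic) at 10 µM each. BMP4 will be 0, 5, 25, 100 or 200 ng/ml, with a full set of replicates at zero.

My day 4 gates will come from the untagged parent and undifferentiated reporter cells. Drawing them above the BMP4-free aggregates could hide my best population. I'll judge each dose by percentage and by positive fraction times live cells per aggregate, because sequencing needs actual cells.

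If everything is weak, I'll drop components one by one before raising any dose. I expect IWR1 and forskolin to matter more than bpV, but I'll recheck them at my chosen BMP4 level.

Finally, sorted cells must show SOX17, TFAP2C, POU5F1 and NANOS3, with less SOX2. For the parent, I can sort on CD9 plus ITGA6 and stain, expecting only a quarter to a half to be right.

The evidence for omission is slight, so I'll repeat this independently and titrate each later clone. Success wouldn't show that BMP signaling is unnecessary or that these cells can become gametes.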